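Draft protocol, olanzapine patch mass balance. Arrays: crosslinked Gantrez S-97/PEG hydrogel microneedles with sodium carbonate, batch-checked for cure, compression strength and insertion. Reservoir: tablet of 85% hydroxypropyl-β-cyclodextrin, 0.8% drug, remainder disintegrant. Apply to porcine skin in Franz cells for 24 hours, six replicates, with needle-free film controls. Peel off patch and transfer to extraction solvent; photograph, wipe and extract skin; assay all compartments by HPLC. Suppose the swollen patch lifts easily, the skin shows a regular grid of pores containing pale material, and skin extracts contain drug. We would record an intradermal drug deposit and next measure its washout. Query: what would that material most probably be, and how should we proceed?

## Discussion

Why would material in the pores be read as drug? Crosslinked hydrogel needles are supposed to swell and come out whole, leaving only their cargo. That requires the swollen needles to stay attached. Do your batch checks establish this? No. They test the array before it has spent a day under this reservoir.

Could the material be precipitated olanzapine? It is poorly soluble, but it makes up only 0.8% of the tablet and travels with about a hundred times its mass of solubilizer. It is also yellow. A whole grid of pale drug plugs seems unlikely. Could it be cyclodextrin? That is very soluble and should disperse in wet skin. An insoluble disintegrant should not cross the gel.

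What else has enough bulk and the right spacing? The needles do. Sodium carbonate makes this network swell greatly, which weakens it. The tablet becomes a concentrated cyclodextrin solution that may compete for water, so the backing and tips could swell unequally and strain their junction. Easy lifting would fit tips that had already separated. I am unsure of that mechanism, but breakage fits the observations.

Does drug in the skin extract settle it? No. Detached gel would carry drug, and HPLC would count it as skin delivery. The mass balance could still close, and needle-free films have no tips to lose. Washout would then partly measure release from retained polymer.

I think the material is most probably detached hydrogel tips containing some drug, and I hold that with moderate confidence. Before either piece goes into solvent, inspect the peeled array under a microscope for missing tips. Then section a spare treated skin sample and see whether the plugs swell in water without dissolving. Hold the washout study until then, and if they are gel, record drug in skin plus retained needles.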